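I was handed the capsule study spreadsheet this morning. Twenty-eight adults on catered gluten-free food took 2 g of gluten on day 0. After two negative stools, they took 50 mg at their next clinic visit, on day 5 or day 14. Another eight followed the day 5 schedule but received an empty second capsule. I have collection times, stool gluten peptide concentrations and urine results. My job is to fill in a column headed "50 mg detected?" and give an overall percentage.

My first impulse is to enter "yes" for any positive after the second capsule. But that treats two negatives as proof that the 2 g was gone. A dose that large can show up again after several blank days, a week or more after it was swallowed. I can't sort by concentration either, because late and fresh positives look much alike.

I'll start by checking that every bowel movement was collected, homogenised and tested in at least two aliquots. Urine may reveal dietary slips, though a negative won't exclude a small one.

Then comes the part that matters most. Each positive needs two clocks, one from each dose. My working windows are 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g, and I'll name a source only when one window alone fits.

For the day 5 group, the small dose's window spans days 5.5–8, entirely inside the large dose's. Their positives get "indeterminate, possible carryover", with a note that the timing fits 50 mg but delayed excretion remains possible. That schedule cannot isolate the second dose. For the day 14 group, I can reasonably credit positives on days 14.5–17 to 50 mg, while noting that the windows rest on thin evidence and a two-week gap hasn't been validated.

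I'll give two percentages, one counting the indeterminates as detected and one as undetected.

The empty-capsule group met the same negative-stool rule, so their positive fraction over days 5.5–8 estimates carryover, c. With q as the dosed day 5 group's fraction, and assuming independence, p = (q − c)/(1 − c). Eight controls make that rough, and it won't settle anyone's individual row.

Next time I'll ask for 50 mg first, about four days ahead of the 2 g. Failing that, I want negative stools plus two weeks for everybody, with controls to check that gap.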